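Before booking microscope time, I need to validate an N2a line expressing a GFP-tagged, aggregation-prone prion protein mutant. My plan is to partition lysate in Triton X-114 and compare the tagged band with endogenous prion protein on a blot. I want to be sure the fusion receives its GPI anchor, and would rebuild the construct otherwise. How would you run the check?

These blots arise because warmed Triton X-114 forms a detergent-rich phase that collects lipid-anchored proteins. Wild-type prion protein mostly follows it, but some anchored mutants in N2a cells remain partly aqueous. A split would therefore be no reason to rebuild.

If yours splits, combine 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride and wait 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% detergent buffer, separate at 37°C and remove the aqueous layer. That removal is what makes digestion with the phospholipase PIPLC work. The roughly 0.5 M guanidine left by dilution alone probably inhibits the enzyme, and no cleavage is visible there.

Take up the detergent layer in 550 µL of 0.1% buffer on ice. Once it clears, incubate paired samples with and without 8 U PIPLC for 2.5 hours at room temperature, then repartition and blot. If neither the fusion nor endogenous protein shifts, try another wash or fresh enzyme. If PIPLC depletes the fusion from detergent, keep the line and book the microscope.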